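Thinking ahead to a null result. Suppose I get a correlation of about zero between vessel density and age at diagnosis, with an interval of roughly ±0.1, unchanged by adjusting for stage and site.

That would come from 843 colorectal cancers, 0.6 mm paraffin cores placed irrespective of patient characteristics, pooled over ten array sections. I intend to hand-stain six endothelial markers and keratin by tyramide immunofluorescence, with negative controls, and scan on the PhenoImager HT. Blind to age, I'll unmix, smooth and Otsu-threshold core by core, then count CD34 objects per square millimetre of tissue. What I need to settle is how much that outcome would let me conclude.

With a null, I'm looking for anything that could flatten a real relationship. Staining differences between the ten sections come to mind, but thresholding each core absorbs much of the intensity variation, and placement is unrelated to age. What remains should be modest noise, which I can check by adding section to the model.

Otsu could split background into false objects in a core without vessels. However, colorectal cores of this size usually contain several bright CD34 vessels, so failures should be a minority, recognisable against the other endothelial markers.

Sampling matters more, since a core covers only about 0.28 square millimetres of a heterogeneous tumour. Random error shrinks a correlation by the square root of the measurement's reliability. If reliability is roughly 0.5, my ±0.1 becomes about ±0.14 for the underlying density, and even at 0.25 it becomes only ±0.2. Hiding a true correlation of 0.3 would require reliability near 0.1, which seems unlikely.

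I would take this as an informative null: CD34 vessel density has no moderate or strong linear association with age at diagnosis in these cancers, including after adjustment for stage and site. A weak association remains possible, and the conclusion doesn't extend to vessel subtype or function.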